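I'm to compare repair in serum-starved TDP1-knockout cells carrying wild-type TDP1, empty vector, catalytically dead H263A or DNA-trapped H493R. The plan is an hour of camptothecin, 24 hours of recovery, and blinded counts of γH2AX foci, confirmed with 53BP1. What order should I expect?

My confirmation depends on the same process as my measurement, so anything that fools one will fool both. Drug formulators meet this when thermal, diffraction and infrared tests all approve a milled powder that has lost much of its drug, probably to heat and shear. None establishes how much intact drug remains.

Likewise, neither stain measures broken DNA. I expect H493R to look blocked and H263A nearly repaired. Yet H263A can lose both markers while keeping more breaks than H493R, possibly through impaired signaling. That evidence covers one cell background, but I could report the mutants backwards.

So I'll run neutral comets on all four lines, especially any that look recovered, sampling untreated, at washout and at 24 hours, in three independent experiments. I'll rank by treated minus vehicle tail moment at 24 hours, and call lost foci only "clearance" until the tails go too.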